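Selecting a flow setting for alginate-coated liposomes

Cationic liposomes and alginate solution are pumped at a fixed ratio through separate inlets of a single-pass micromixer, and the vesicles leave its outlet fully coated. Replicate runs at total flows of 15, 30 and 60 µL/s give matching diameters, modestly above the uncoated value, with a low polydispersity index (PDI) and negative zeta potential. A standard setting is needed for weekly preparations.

Treat the three settings as interchangeable and choose on practical grounds. Matching results at slow rates deserve suspicion in a stirred vessel, where fresh positive liposomes land among coated negative ones and probably bind them. That arrangement calls for a trial of very fast addition. In this mixer, coated vesicles are carried away from incoming ones, so that trial is unnecessary.

1. Compare diameter and PDI with the uncoated stock, because modest growth and a narrow distribution are the marks of a good coat.
2. Confirm that zeta potential has changed sign, since this shows that alginate has adsorbed.
3. Check that the settings differ no more than repeat runs do, so that noise does not drive the choice.
4. Use 60 µL/s, because it gives the same product soonest. Run time is total volume divided by total flow, so 6 mL takes 100 seconds.
5. Record the flow ratio and both concentrations, and recheck if they change, because the conclusion covers only the conditions measured.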